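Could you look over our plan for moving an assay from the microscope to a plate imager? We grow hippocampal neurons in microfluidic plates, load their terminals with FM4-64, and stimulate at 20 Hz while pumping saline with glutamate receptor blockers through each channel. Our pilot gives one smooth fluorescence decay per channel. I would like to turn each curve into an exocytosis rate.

These curves arise when dye escapes fused vesicles before their membrane is retrieved. Your pump removes only dissolved dye, so slowly dissociating FM4-64 can return inside, making exocytosis look slower on any instrument.

Add about 1 mM Advasep-7 or Captisol, both β-cyclodextrin scavengers, to the wash, and keep it flowing through the baseline and every train. Load parallel channels with faster-dissociating FM2-10, also using scavenger. If they destain faster, improve clearance before extracting rates. Findings differ between labs, so run this check in your own plates.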